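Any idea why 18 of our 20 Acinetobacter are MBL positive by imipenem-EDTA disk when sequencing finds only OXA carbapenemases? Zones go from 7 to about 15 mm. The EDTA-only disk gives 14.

These are almost certainly false positives caused by EDTA inhibiting growth. EDTA alone gives 14 mm, so the combined disk adds only about 1 mm, which is within reading error. Acinetobacter is prone to this because EDTA destabilises its outer membrane, and false positives are well recognised in OXA producers.

I would trust the sequencing and record the disk results as uninterpretable. If you need to confirm it:

1. Check the sequenced subcultures by PCR for NDM, VIM, IMP and SIM, or map the raw reads against a resistance database. This catches genes lost during assembly, although 18 misses would be very unlikely.

2. Check your EDTA stock and titrate the load. The usual method uses 750 µg per disk, so try roughly 190, 375 and 750 µg, each with and without imipenem. Include known NDM-positive and OXA-only Acinetobacter controls.

3. Keep a load only if EDTA alone gives little or no zone and the NDM control still shows clear enhancement. The usual 7 mm cutoff will need verifying at that load.

If no load separates the controls, drop the disk test and use PCR or a lateral flow assay validated for Acinetobacter. MBL gradient strips can suffer the same artefact, and mCIM/eCIM is not validated for this genus. Your carbapenem-resistant OXA producers still need full infection control precautions.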